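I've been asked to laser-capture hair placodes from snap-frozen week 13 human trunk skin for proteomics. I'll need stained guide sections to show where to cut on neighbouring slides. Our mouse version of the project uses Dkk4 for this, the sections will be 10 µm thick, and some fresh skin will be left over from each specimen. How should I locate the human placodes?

The easy course is to order the human version of our usual probe. But that carries an expression pattern across species on the strength of resemblance alone. A pathway can be conserved while individual genes downstream of it behave quite differently, so each needs its own evidence.

For DKK4, what little human evidence exists is against me. Uncultured fetal placodes show only background in situ, despite expressing other WNT targets, and there is no known explanation. My guides would be blank, and I could discard good blocks believing they held no placodes. A quick RT-PCR wouldn't protect me, since a few transcripts can make a band without ever giving visible staining.

So I'll check raw counts and the fraction of positive placode cells in human expression data, then guide the cuts with EDAR, keeping FGF20 in reserve. Signal will also tell me that the RNA survived.

The group will want to know about our usual marker, so I'll run DKK4 on a few spare sections, expecting nothing. Leftover skin goes on filters at 37°C for about 20 hours, in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle. If stimulated pieces stain and native placodes don't, I'll record DKK4 as below detection. If both are blank, I'll troubleshoot the probe and stimulation.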